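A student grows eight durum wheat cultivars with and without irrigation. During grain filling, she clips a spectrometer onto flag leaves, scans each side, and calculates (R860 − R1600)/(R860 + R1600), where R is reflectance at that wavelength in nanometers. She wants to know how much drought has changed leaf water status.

These readings arise from light scattered back by leaf tissue, so they depend on anatomy and dry matter as well as water.

**1. Which side should score wetter?**

The underside should. It reflects more at 860 nm and less at 1600 nm, and both differences raise the index. Yet near 1400 and 1900 nm, where water absorbs strongly, the top is darker and seems wetter.

**2. Does the higher score mean more water?**

It does not, because both scans describe one leaf with one bulk water content. Water absorbs only moderately at 1600 nm, so the gap probably reflects structure or composition.

**3. How should she compare treatments?**

She should keep the sides separate and test every index for side, irrigation and their interaction, pairing scans by leaf. She can then use this index on one fixed side. Alternatively, she can fit the PROSPECT leaf model to obtain equivalent water thickness, which appears insensitive to side. The evidence is limited, so she should check some leaves against (fresh mass − dry mass)/area.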